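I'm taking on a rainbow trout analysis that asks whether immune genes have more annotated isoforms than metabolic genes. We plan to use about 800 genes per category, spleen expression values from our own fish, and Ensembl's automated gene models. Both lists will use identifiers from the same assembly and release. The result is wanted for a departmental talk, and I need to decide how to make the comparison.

Mismatched gene versions would be the usual headache, but a single assembly and release takes care of that.

What I don't know is how the software decided when a gene had enough transcripts. Any system that keeps a limited number of records per item turns its highest count into a lower bound. Nothing looks broken, since every entry is still a plausible whole number, but the upper end of the distribution has been flattened.

If the trout models were built that way, and immune genes really are the richer category, they would probably lose more transcripts than metabolic genes. I'd understate the contrast, or tell the department there wasn't one.

There is a reason to look. Ensembl's release 112 annotation of Atlantic salmon ends at ten transcripts per gene, probably for technical reasons. For trout, that gives me only a suspicion, and I can't borrow the number.

So I'll start with a frequency table from the entire trout annotation. An abrupt stop at a low or round value would suggest a ceiling, especially with genes heaped there, and long reads, if available, could show whether those genes exceed it. If the tail dwindles to a few scattered high counts, I'll keep everything.

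Otherwise, I'll read the maximum as "this many or more", state how much of each category reaches it, and calculate both means only for genes beneath it. Then I'll use a permutation Wilcoxon test, stratified by spleen expression, both without the ceiling genes and with them tied highest. If the answer changes, the slide must say that it rests on genes whose counts are uncertain.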